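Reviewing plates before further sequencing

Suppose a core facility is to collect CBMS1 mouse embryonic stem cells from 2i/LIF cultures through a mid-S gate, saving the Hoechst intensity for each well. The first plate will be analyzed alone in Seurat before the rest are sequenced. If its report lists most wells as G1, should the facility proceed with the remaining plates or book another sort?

Such reports arise because Seurat scores only S and G2/M genes, then writes G1 whenever both scores fall below zero. Most DNA-verified S-phase CBMS1 cells get this label when scored alone. The minority labeled S are early in S, and the minority labeled G2/M are late in S.

Possible causes: The human tumor markers may suit these cells poorly, or scoring relative to an all-S dataset may be responsible.

Check: Make sure the human symbols are mapped to mouse genes, then compare each well's label with its Hoechst intensity. Frequent G1 calls at clearly mid-S intensity identify mislabeling.

Action: Believe the DNA, and start by trying phase assignment from the saved intensities. Deleting the G1 wells would waste real S-phase cells. If the project later needs an order across S, a workable approach is paired DNA and RNA sequencing of cells that are 10–90% replicated. Measure replication by copy number against G1 controls, then fit log expression against it with a generalized additive model to find markers.

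With DNA values in mid-S, send the remaining plates for sequencing.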